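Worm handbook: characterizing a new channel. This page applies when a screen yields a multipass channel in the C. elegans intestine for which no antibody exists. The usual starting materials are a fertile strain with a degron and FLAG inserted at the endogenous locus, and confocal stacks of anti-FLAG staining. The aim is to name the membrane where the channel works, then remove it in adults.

A degron fusion can sit mostly in the wrong compartment without impairing growth. How often this happens in worms is unknown, so check.

1. Insert FLAG alone at the identical site, because a terminus that accepts an epitope may not accept a degron.
2. Image both strains untreated with ER, Golgi and candidate destination markers, because stalled protein collects early in the pathway.
3. Provisionally assign location from the FLAG-only strain, since it is less modified.
4. Deplete with the degron strain afterward. If it is mislocalized, require efficient degradation, rescue and a matching RNAi phenotype, because fertility alone proves little.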